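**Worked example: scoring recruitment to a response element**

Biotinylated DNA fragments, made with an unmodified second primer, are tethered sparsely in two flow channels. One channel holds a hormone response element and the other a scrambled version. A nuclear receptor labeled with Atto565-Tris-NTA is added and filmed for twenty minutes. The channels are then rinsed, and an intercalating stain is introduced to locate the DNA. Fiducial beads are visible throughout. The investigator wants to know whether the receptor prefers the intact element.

The telling detail is the order of operations: the DNA carried no dye while the receptor was being filmed.

False colocalization can arise when a mapping dye sits on the DNA during binding and attracts the protein's label, as has been described qualitatively for Atto633 and Atto565-Tris-NTA. In that arrangement, the dye is best cut off at a restriction site before protein is added, since bleaching leaves its remains in place. Here the stain arrived after the last frame and cannot have caused any recorded event. There is nothing to remove, and the standard analysis applies.

Use the beads to correct drift and align the stained image with the movie. Choose a colocalization radius from the measured offsets, and count the DNA positions visited by receptor. Apply the same radius to DNA-free positions in each channel to estimate surface binding, and correct for that background. Finally, compare the two bound fractions with their confidence intervals. A reproducible excess on the intact element supports a sequence preference.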